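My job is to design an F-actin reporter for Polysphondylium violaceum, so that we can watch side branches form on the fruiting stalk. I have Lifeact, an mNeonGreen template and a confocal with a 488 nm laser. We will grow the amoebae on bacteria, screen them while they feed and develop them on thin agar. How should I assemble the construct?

I would be approving a probe before the cells become what I want to study. Development alters protein turnover, and a tag that lasts in one state may be cleared in the next. My screen could therefore pass a construct that fades before branching, leaving me to underestimate the actin there.

In Dictyostelium discoideum, mNeonGreen with an exposed C-terminus can shine during growth yet mostly vanish in slugs, probably because it is degraded. Not every lab sees this, and for Polysphondylium it is only a suspicion.

Lifeact accepts an N-terminal tag, and that order preserves signal better in discoideum, so I'll build mNeonGreen, linker, Lifeact, stop. I'll compare it with the reverse order and with Lifeact-Achilles, itself an untested fusion, keeping vector, promoter and settings identical. After imaging growing cells and about ten branching structures for each, I'll keep whichever holds its brightness and agrees with phalloidin staining.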